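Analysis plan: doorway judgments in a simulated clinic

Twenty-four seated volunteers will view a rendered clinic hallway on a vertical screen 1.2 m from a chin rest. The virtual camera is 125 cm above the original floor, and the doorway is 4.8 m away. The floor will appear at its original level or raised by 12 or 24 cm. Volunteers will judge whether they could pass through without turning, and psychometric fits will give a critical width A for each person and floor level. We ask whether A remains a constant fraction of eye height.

The natural first choice is to divide A by 125, 113 and 101 cm. Those values assume that volunteers locate their eye level at the vanishing point. Perceived eye level can lie well above or below it, and can follow the floor upward, cancelling perhaps a quarter to a half of the rise. The geometric ratio could therefore climb even with intact scaling, so we will measure the denominator.

After the doorway trials, each scene will reappear with posture and viewing geometry unchanged and the doorway fixed at 90 cm. Volunteers will move a thin horizontal line to their perceived eye level eight times per scene, starting four times from the top and four from the bottom. Scene order will be random, and a blank screen will check for unrelated biases.

We will measure h on the screen, from that condition's doorway base to the person's mean setting. Subjective eye height is H = h × 4.8/1.2. Offsets from the vanishing point will be logged separately.

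Because subjective scaling remains a hypothesis, we will report both A/H and the geometric ratio, with confidence intervals on within-person changes.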